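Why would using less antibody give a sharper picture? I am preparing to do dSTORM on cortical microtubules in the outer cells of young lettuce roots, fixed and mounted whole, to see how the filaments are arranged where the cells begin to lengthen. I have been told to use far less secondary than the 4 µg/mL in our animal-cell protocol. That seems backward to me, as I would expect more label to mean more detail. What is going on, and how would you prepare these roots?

A blink is located precisely when it delivers many photons over little background. In whole-mount Arabidopsis roots, excess fluorescent secondary raises that background and makes localization worse. Animal-cell amounts of 1-10 µg/mL can also leave no distinct microtubules, an observation from bench work that lacks a matched comparison behind it.

Why the reconstruction can fail completely is unsettled. Crowded labels may blink on top of one another, or stray secondary may be trapped in the tissue, in which case better washing or blocking might help too. Dilution helps either way. Lettuce lies outside the system where this is known, so assume it behaves similarly and take the following amounts as starting values.

1. Fix and permeabilize the roots, leaving them intact. Freeze shattering improves estimated resolution at the cost of disrupting the microtubules.
2. Quench autofluorescence for 20 minutes with 1 mg/mL NaBH4.
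3. Block in 3% BSA with 50 mM glycine for 3 hours.
4. Apply the primary at 1.0 µg/mL overnight at 4°C, then wash.
5. Apply Alexa Fluor 647 F(ab')2 secondary at 0.04 µg/mL for 3 hours at 37°C. This concentration is the choice that matters most. It suits a conjugate with about 4.5 dyes per fragment, and the optimum depends on the conjugate.
6. Wash five times, postfix, and mount in oxygen-scavenging buffer with 1% β-mercaptoethanol.
7. Image the outer cells with the beam just below the critical angle. This reduces background, though it is not enough alone to save conventionally labeled roots.

Your instinct does apply at the low end, where experience is that too little label leaves filaments incomplete.

Findings on concentration are not the same in every lab, so carry sibling roots through the first run at 0.1 µg/mL and your usual 4 µg/mL. Expect the two dilute sets to localize more precisely, and continue with whichever concentration gives the best precision without gaps in the filaments.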